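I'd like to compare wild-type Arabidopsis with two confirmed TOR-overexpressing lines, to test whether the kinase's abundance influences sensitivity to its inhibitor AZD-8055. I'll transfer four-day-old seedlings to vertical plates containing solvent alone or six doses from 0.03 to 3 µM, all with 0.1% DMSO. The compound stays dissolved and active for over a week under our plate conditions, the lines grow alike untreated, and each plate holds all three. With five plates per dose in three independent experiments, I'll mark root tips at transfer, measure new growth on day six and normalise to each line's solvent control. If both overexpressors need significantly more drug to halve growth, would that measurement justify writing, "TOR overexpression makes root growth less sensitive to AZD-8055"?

The claim is that extra TOR makes root growth less sensitive to the drug, and the measurement is the dose that halves growth. That comparison works when the lines get the same exposure, start from comparable growth and have room to show their responses, so I'll check those here.

Exposure looks secure. The compound stays dissolved and active for longer than the six-day assay, DMSO is constant, and all three lines share each plate. A slower-growing line can look resistant after normalisation, but these grow alike untreated. Marking the tips also excludes growth made before treatment.

Could the controls run out of room and distort the top of the curve? At up to roughly a centimetre a day, I expect about six centimetres of new root at most, which fits a standard vertical plate.

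The doses span a hundredfold range, about 2.5-fold per step if evenly spaced on a log scale. I expect wild-type growth to halve at a submicromolar dose, leaving room to see a shift. If an overexpressor never reached half inhibition, I would have only a lower bound, but it would still point to reduced sensitivity. Five plates per dose in three independent experiments provide real replication for judging whether a shift repeats.

What about specificity? AZD-8055 was developed against mammalian TOR, and although the kinase domain is conserved, high doses might hit something else in a plant. Extra TOR also need not mean proportionally more active complex, since it requires partners. Either could mask a shift and make a negative result hard to read, but neither would undo a positive one. Overexpression might even act indirectly, through drug uptake or downstream signalling. That would matter for a claim about the inhibitor being outnumbered by its target, but the proposed sentence says only that root growth is less sensitive, which would still be true.

Finally, an insertion could disrupt a gene that affects drug response. The same shift in two separate, confirmed overexpressors makes that an unlikely coincidence, and the plan already requires both to agree.

I would run the experiment as designed. If both lines need significantly more drug to halve growth, the result justifies writing, "TOR overexpression makes root growth less sensitive to AZD-8055."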